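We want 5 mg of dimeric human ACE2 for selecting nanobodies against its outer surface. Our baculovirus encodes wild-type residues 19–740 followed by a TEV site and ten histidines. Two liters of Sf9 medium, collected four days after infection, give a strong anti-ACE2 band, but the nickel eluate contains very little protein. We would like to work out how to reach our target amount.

Remake the construct with the T371W substitution. The reason follows from what happens to each secreted molecule.

Nickel recovers only tagged protein, so:

Yield = amount secreted × fraction still tagged × recovery of tagged protein.

Your blot suggests that the first term is healthy. However, ACE2 is a zinc carboxypeptidase, which removes C-terminal residues, and your histidines occupy exactly that position. Days in the medium let the enzyme drive the second term down while remaining visible to anti-ACE2. A parallel anti-His blot should therefore be faint.

More culture increases only the first term, and better resin improves only the third. Inhibitors at harvest cannot replace residues already removed. Catalysis must be suppressed while the cells are producing protein.

Adding 1 mM EDTA at infection achieves this but leaves you with 1 mg/L or less, so reserve it for making active enzyme. T371W instead fills the substrate pocket, preserves the dimer and outer binding surfaces, and gives around 10 mg/L without EDTA. One liter should suffice, although you should repeat both blots on a pilot because linkers and timing may matter.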